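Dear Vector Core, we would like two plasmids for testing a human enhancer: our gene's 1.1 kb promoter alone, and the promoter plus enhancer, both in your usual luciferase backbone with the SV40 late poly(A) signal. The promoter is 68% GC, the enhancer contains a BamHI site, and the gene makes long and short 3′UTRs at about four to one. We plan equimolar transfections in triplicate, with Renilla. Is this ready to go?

Thanks for the details. One component of our backbone was chosen to work as well as possible, and its counterpart in your gene probably works rather poorly. Optimizing a step in that way removes the headroom you would need to see anything stimulate it.

The component is the poly(A) signal. Your four-to-one ratio suggests that the proximal site is weak, and some enhancers boost mature mRNA by improving cleavage at such sites while transcription stays level. Since SV40 already catches almost every transcript, your two plasmids could glow equally and lead you to abandon a real enhancer.

We suggest expanding the order to four. Keep your pair, and let us copy it with the SV40 signal entirely exchanged for about 100 bp around your proximal site, flanking processing elements included. Please send its coordinates from 3′ end sequencing or annotation. A gain confined to the new pair would suggest processing, and qPCR should then show less RNA beyond the site relative to luciferase. When you go on to perturb the enhancer in cells, include a condition that activates it and measure isoforms alongside total mRNA, because the total may barely move.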